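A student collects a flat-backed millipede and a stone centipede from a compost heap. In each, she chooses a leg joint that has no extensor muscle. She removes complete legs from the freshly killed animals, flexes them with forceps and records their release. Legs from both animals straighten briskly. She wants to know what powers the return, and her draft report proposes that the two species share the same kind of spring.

**Question 1. What do her recordings establish?**

They establish passive extension that does not need trunk pressure. They cannot establish a spring. If the basal segment, the coxa, is strongly constricted, hemolymph may stay in the severed leg. Flexing the leg then raises the pressure that straightens it. For such a leg, she should treat local pressure as the likely explanation until she has removed the coxa and tested an open joint. Fluid and springs can produce matching videos, so each species needs its own tests.

**Question 2. What should she do next?**

She should keep fresh, relaxed animals in buffered saline, killing them with ethyl acetate vapor because ethanol fixation shortens muscles. After inspecting the coxal openings, she should film similar bends throughout. First, she tests an attached leg with and without extra trunk pressure. Second, she detaches it, coxa included, and logs repeated bends in order, watching for the progressive slowing of a leak. Third, she cuts off the coxa and retests. Fourth, she frees a single joint by cutting halfway along each adjoining segment, leaving both ends open. These last two operations matter most, because they release retained fluid. Finally, if the joint still opens, she cuts the ventral membrane and spares the dorsal hinge.

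**Question 3. How should she interpret the possible outcomes?**

Sharp slowing without the coxa, followed by no extension in the isolated joint, suggests mainly pressure generated inside the leg. An isolated joint that opens quickly until its membrane is cut suggests an elastic membrane. Both readings rest on sparse, qualitative evidence, and dissection damage could mislead her. She can check by measuring torque at several angles under controlled pressures. Her timings cannot apportion force between mechanisms, or exclude help from trunk pressure and ground contact in life.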